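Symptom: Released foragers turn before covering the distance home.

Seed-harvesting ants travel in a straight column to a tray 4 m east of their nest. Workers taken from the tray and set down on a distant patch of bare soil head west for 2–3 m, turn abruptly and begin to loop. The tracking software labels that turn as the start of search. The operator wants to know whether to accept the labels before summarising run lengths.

**Diagnosis:** A first turn can mislead when the outbound route was bent, because a displaced ant may be changing to the next leg's bearing, even well short of the bend. Such tracks need their post-turn headings tested. This column ran straight from nest to tray, so there is no further leg to take up. A shortened run on ground without pheromone does not alter that.

**Action:** Accept the usual criterion. Mark search at the first turn greater than 60° that lasts at least 20 cm, and summarise the distances from release to that point.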